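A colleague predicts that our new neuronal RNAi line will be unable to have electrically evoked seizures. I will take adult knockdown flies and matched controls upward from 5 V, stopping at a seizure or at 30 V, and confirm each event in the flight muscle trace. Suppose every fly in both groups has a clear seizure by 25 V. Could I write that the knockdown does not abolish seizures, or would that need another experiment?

Your supposed result contains no non-responders. Every fly would supply a recorded seizure, so your conclusion would not depend on interpreting a failure to respond.

Extra groups are needed when flies finish an ascending series without seizing and someone wants to call them resistant. Pan-neuronal AP-2µ knockdown shows why: few of those flies seize on a series from 5 to 30 V, but most do when it begins at 20 V. In that situation, you would test separate flies and matched controls with both starts before making the claim.

For your question, a second start could not overturn the answer. Whatever the early trains, time on the mount or monitoring might have done, the flies would still have seized.

Run the series you have planned. Apply the same seizure criteria to both genotypes, keep representative traces, and give the number seizing out of the number tested along with the stimulation schedule. If they all seize as you suppose, write that the knockdown does not abolish electrically evoked seizures.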